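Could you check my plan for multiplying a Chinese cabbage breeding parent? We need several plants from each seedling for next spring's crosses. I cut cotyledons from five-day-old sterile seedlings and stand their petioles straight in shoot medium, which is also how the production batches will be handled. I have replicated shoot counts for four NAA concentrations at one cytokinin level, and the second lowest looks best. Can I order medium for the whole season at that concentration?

Yes, provided the shoots are healthy and the ranking holds across your replicates.

Counts like yours can mislead when the medium is later used for Agrobacterium transformation. Infection often costs around half the shoots and can raise the amount of NAA needed. For that work, you would tune NAA on inoculated explants and germinate the donor seed on 50 µM tenoxicam. Your cotyledons go directly from seedling to shoot medium in both the test and production, so you have already measured the tissue you will use. There is no infection to compensate for.

1. For each replicate, divide total shoots by explants plated, including those that produced nothing.
2. Check that the leading concentration gives normal shoots with little glassiness or excess callus.
3. Root a sample and confirm that the plants survive potting.
4. Order that medium, and keep your germination recipe and seedling age unchanged.

Label each shoot with its donor seedling so that you can keep the clones apart when crossing.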